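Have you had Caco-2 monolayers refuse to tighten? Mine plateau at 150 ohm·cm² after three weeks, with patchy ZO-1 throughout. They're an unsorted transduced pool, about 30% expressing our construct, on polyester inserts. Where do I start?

Start by growing passage-matched parental cells on the same inserts, with an empty-vector pool if available. Some Caco-2 stocks plateau low, but patchy ZO-1 suggests a real defect.

1. If only your pool fails, suspect the construct, since 30% leaky cells can short-circuit a monolayer. Co-stain for it and ZO-1, judging both positive and negative cells against the separate control at identical settings, since expressing cells may loosen their neighbors' junctions too. Defects tracking positive cells suggest a direct effect, while widespread defects suggest a secreted factor, a contact effect or a damaged pool. Sort positives and negatives to see whether the negatives tighten alone, or induce expression after differentiation.
2. If the empty vector also fails, retransduce early-passage cells more gently.
3. If parentals fail too, test for mycoplasma and thaw fresh cells. Seed around 100,000 per cm² on collagen and feed every other day.

Measure TEER at a consistent temperature, subtracting a blank insert.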